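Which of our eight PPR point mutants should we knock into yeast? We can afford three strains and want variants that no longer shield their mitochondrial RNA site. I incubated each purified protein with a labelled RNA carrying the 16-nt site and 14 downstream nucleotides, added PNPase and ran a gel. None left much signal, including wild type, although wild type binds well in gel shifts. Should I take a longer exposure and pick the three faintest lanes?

Don't choose strains until wild type gives a clear positive. Your 14-nt tail may let PNPase engage and run through the site even with protein bound, making good and defective variants look alike.

Remake the RNA with the complete site followed by 0–1 nt and a 3′ hydroxyl. Try trace RNA with about 1 µg protein in 15 µL for 20 minutes on ice, followed by 0.2 µg PNPase for 30 minutes at 25°C with 2 mM each of magnesium and phosphate. Express full-length survival relative to each preparation's own protein-only lane, so that nuclease contamination cannot pass for a defect.

Wild type should protect at least partly and in a dose-dependent way, while BSA and a matched nonbinding RNA should give no protection. Then choose the mutants that protect least across doses, checking them by gel shift. Save tailed RNA for boundary mapping with Dis3.

This fix is based on one protein and has a mixed record elsewhere, so first compare both RNAs using wild type. Only the strains can show whether stability changes in vivo.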